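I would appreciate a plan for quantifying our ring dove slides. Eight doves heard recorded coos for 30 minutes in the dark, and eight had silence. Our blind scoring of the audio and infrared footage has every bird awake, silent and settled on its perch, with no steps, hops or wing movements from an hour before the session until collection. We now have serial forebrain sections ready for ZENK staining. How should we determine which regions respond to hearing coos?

Compare all eight playback doves directly with all eight controls, region by region. That comparison can mislead when playback makes birds move, as it can even in darkness, because movement induces ZENK in areas that may then be mistaken for auditory ones. Your footage shows that both groups were motionless during the session and the preceding hour. You already have still listeners and still controls, so there are no movers to exclude or replace and no movement differences to model.

1. Define the regions before inspecting the labeling. Include the caudomedial nidopallium, caudal mesopallium and fields L1 and L3, along with any other areas you intend to survey. Draw their boundaries from anatomical landmarks.

2. Balance the two treatments across staining batches. Keep reagent concentrations and development times constant, and include your normal background controls.

3. Code the slides so that the person measuring them cannot tell the groups apart. Photograph matched levels with the same microscope settings.

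4. Count labeled cells with one detection rule and divide by the area sampled. Measure neighboring subdivisions separately, so that a narrow responsive zone is not diluted by the tissue around it.

5. Average the sections to obtain one value per region for each dove. Your sample size is eight per group, however many sections you count.

6. Estimate the playback minus silence difference for each region, with a confidence interval. Plot the individual birds, account for staining batch if needed, and correct for the number of regions tested.

7. Report regions with reliably higher expression after playback as hearing-responsive, and describe the behavioral scoring in your methods.

A region without a clear difference could still have a weak response. Also, silence as the control establishes a response to this sound, while showing a preference for coos would require another sound for comparison.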